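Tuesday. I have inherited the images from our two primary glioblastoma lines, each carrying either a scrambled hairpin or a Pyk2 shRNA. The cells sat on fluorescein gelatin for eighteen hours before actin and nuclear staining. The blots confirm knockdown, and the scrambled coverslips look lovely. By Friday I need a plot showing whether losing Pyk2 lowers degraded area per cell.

Lovely controls cannot tell me whether the coating survived the knockdown cells. Those may drag gelatin aside, leaving bare glass that would score as digestion and could flip my answer.

I'll examine every group's raw gelatin alongside actin, blinded, and trace crisp holes with bright, gathered edges. Those holes and their folds stay out of both background and degradation measurements. Only then will I threshold, counting nuclei in the same remaining area. Torn area and excluded cells get their own plots.

Appearance isn't proof, so I'll check whether questionable holes still form under metalloprotease inhibition.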